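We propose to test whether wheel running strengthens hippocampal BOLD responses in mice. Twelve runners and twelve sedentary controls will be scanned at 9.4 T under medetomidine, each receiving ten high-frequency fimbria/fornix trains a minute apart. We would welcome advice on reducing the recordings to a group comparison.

Review: Your stimulus may be strong enough to change the tissue it probes. When only some subjects undergo such a change, a group mean partly measures how many did. An uneven share among your runners could mimic or conceal a benefit.

In rats, about half of sessions show a prolonged first hippocampal response, probably from afterdischarges, and larger hippocampal responses even to late trains. Discarding the first train therefore won't help. Mice may differ, so check before averaging. Blind to housing, normalize each trace to its initial baseline and plot the first response's recovery time. If two clusters appear, label each session brief or prolonged; otherwise, don't split. Average each mouse's stable late trains, probably five to ten, and compare runners with controls within a class. Report class counts and the all-animal comparison too, since running might itself affect which class a mouse enters.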